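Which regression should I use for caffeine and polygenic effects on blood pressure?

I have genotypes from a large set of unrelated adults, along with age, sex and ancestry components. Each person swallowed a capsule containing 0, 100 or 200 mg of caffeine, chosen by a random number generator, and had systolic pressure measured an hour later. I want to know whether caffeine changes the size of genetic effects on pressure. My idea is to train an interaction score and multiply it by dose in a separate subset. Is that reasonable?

Yes, use the recorded dose in the product, with robust standard errors.

That kind of product causes trouble when the exposure is a heritable trait and the outcome might modify its genetic effects. The measured exposure then contains a genotype-by-outcome term, and the test can report an interaction that actually runs backward. Habitual coffee intake would raise that concern, and you would put a polygenic score for intake in the product and examine both directions.

Your doses came from a random number generator. Nobody's genes or blood pressure had any say in them, so the direction is known and the ordinary analysis applies.

1. Set aside about a fifth of the participants for testing, and use the rest for training. Standardize pressure and dose.
2. In the training set, fit pressure ~ aⱼGⱼ + dose + bⱼ(Gⱼ×dose) + covariates for each variant, where Gⱼ is its allele count. Use age, sex and ancestry components as covariates.
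3. In the test set, form the additive score S_add = ΣaⱼGⱼ and the interaction score S_int = ΣbⱼGⱼ, and standardize them.
4. Fit pressure = β₀ + β₁S_add + β₂dose + β₃S_int + β₄(S_int×dose) + covariates + ε.
5. Test β₄ = 0 using heteroskedasticity-robust standard errors. These matter because pressure may be more variable at higher doses, which can make conventional errors too small.
6. If you also examine other outcomes, such as heart rate, correct for the number of tests.

A clearly positive β₄ indicates that the dose-dependent genetic effects learned in training carry over to new people. A null result may simply reflect limited power, which you can gauge by simulating interactions of plausible size on your own genotypes.

There is no reason to build a polygenic score for dose. Genotype cannot predict a random assignment, so that score would be noise, and substituting it would discard your signal. You also have no reverse direction to test.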